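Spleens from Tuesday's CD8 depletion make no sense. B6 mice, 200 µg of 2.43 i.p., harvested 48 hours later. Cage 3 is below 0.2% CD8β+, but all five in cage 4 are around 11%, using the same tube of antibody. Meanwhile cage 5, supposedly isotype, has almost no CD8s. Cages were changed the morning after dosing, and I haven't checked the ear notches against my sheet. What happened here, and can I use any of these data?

Most likely cages 4 and 5 were swapped, either their cards at the cage change or their treatments at dosing. Cage 3 shows that the antibody worked, and 11% is normal for an undepleted B6 spleen. Because 2.43 binds CD8α and you stained CD8β, masking is unlikely.

Check the notches against your sheet now, retrieving the carcasses if necessary. A mismatch confirms a cage swap. If they match, check tube labels and acquisition order, then suspect the injections. Anti-rat IgG staining of leftover cells may help, as residual CD8s should be coated only after 2.43.

Cage 3 is usable once its identities check out. Reassign cages 4 and 5 only if independent records establish the swap, and document it. Otherwise exclude both and repeat with fresh controls, reading notches at injection and harvest.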